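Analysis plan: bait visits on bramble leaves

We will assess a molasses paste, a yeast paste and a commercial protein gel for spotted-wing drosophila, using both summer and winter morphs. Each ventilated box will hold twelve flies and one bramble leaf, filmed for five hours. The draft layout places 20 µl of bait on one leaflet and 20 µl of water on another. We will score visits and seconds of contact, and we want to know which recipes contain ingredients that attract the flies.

Pair each bait directly with a plain agar droplet, and run agar against water in separate boxes. Flies investigate moist, visible objects regardless of food value. They can visit and linger at agar far more than at water, sometimes about as much as at bait, so all three recipes could beat water without their ingredients contributing anything.

**Preparation.** We will heat agar in water until dissolved, adding no sugar, dye or preservative. We will dispense 20 µl while it is warm, without scalding the leaf, and let it set. A fly-free pilot will identify a concentration that stays raised and bait-sized for five hours, starting from the reasonable but unvalidated range of 1–2%.

**Layout.** Each morph will separately receive seven pairings: three of bait against agar, three of bait against bait, and one of agar against water. Droplets will sit on opposite leaflets, with sides randomised and drinking water supplied elsewhere. Any bait that dries quickly will also be paired with water, since agar would outlast it.

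**Scoring.** We will record drying times and keep scoring the original positions, because flies feed on residue.

**Analysis.** Boxes are the replicates. We will compare visits with a paired test, model contact time separately as arrestment, and report bait-to-agar ratios with confidence intervals. We will then repeat this for the period before drying. Visits to a blank depend heavily on what lies beside it, so we will neither pool blanks nor multiply ratios across pairings.

**Interpretation.** If agar beats water but a bait does not beat agar, attraction beyond that of a non-nutritive droplet has not been shown. This does not establish equivalence, and the bait may still stimulate feeding. Evidence for the response to agar is limited and its cause is unknown, so our agar–water boxes will check it in our colony. We will make no claims about long-range attraction or field efficacy.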